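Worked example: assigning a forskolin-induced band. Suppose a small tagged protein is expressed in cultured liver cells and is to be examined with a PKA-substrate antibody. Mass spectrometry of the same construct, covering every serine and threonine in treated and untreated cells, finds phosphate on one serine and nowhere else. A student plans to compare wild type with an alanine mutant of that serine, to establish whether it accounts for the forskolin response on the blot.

A motif antibody reports all the phosphorylated sites it recognizes on a protein. When there are several, a band can outlast the loss of a real one. This happens with SIK2 overexpressed in mouse hepatocytes, where the glucagon-induced signal survives single substitutions and disappears when three or four are combined.

In the present example, the map covers every serine and threonine and shows just one phosphorylated residue. No second site is there to sustain the band. The single substitution should erase it, and the student's design is the right one, with no need for further mapping or combined mutants.

Express wild type and the mutant at similar levels, and treat each with vehicle or forskolin. Recover the protein through its tag, then blot with the PKA-substrate antibody and for total protein. Divide each phospho-signal by the total, and subtract the vehicle value from the forskolin value for each construct. When wild type shows induction and the mutant, recovered in a comparable amount, stays at background, assign the induced band to that serine.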